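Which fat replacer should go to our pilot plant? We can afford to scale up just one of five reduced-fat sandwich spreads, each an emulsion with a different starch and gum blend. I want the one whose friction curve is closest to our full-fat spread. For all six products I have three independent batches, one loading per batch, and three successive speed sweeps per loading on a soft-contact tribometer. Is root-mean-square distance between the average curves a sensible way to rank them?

Split the data by sweep number before calculating any distance, and keep sweep 1. A spread changes as it is sheared, and starch-and-gum versions can shed more friction than the full-fat target. A poor initial match may therefore look excellent later. Pooling blurs this, while removing the first sweep as running-in could send the wrong blend to the plant.

For each product, average the three batches at each speed within sweep k. Then, over a shared set of logarithmically spaced speeds, calculate

Dₖ = √[mean over speeds of (candidate meanₖ − reference meanₖ)²].

Include the low speeds, since the boundary friction peak may separate your blends best. You now have three distances per candidate. D₁ describes the match when nearly intact, and D₂ and D₃ describe it after working.

Favour a blend that stays close in all three, and treat gaps comparable to batch scatter as unresolved. If the rankings disagree, taste the finalists before committing, because it is not known which sweep best represents eating.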